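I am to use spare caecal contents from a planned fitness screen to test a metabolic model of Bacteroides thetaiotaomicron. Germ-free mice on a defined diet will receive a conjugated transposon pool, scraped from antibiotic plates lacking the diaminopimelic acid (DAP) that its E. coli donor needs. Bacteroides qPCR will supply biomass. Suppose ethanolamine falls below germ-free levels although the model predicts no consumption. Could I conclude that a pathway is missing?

I would be assigning a whole habitat's chemistry to one genome, though two species went into making the inoculum. A trace of the second could expand in vacant territory, and I would be measuring its work without counting its cells.

The donor can survive those plates, since it usually resists the drug and may scavenge leftover DAP. E. coli also consumes ethanolamine. I could end up giving Bacteroides a reaction it lacks, with nothing in its qPCR to contradict me.

So I couldn't conclude that yet. I'll ask for the outgrown inoculum to be plated aerobically with and without DAP, and put the caecal DNA through shotgun profiling with blanks, germ-free samples and a donor spike. If donor is confirmed, I'll leave the model alone until the drop recurs with a pure wild-type culture.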